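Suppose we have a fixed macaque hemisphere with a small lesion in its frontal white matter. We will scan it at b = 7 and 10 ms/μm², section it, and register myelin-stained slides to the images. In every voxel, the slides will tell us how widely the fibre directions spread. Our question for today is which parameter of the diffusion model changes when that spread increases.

The usual move is to regress the signal on myelin dispersion and match the slopes to model predictions, but those slopes also carry everything that varies along with dispersion. In this tissue, you will be told with near certainty that extra-axonal signal is replacing intra-axonal signal.

Why are the two so easily confused? Their patterns differ mainly in the spherical mean, the average over directions. A fraction swap nudges it, while dispersion leaves it alone. The nudge in your slopes may be borrowed from myelin density or from the dispersion seen in a Nissl cell stain.

So register Nissl slides too. Measure density and dispersion from both stains, and regress each shell's spherical mean and anisotropy on all four at once. Now match the myelin dispersion slopes, and fibre orientation dispersion wins. Be sure to take the myelin slopes, because the Nissl dispersion slopes still select the swap.

Finally, remember that candidate probabilities sum to one, so a bad candidate can win handsomely. Plot your pattern over the winner's. Accept it if they match, and otherwise report it as unexplained.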